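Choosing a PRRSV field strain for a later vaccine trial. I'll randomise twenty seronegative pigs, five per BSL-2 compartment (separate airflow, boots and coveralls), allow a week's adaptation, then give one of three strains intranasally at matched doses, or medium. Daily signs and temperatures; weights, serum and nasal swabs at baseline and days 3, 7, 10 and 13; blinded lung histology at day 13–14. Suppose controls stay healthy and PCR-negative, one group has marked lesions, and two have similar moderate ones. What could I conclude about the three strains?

A short respiratory challenge relies on susceptible animals, an effective inoculation route and lesions that are present at necropsy. Seronegative young pigs are the natural host, intranasal exposure ordinarily establishes PRRSV infection, and interstitial pneumonia is usually well developed at around 10 to 14 days. Field strains can differ in timing, so an early strain might be resolving while a slower one is still progressing. The shift would probably have to be a week or so to reverse a marked histological difference, since these lesions resolve slowly. The daily temperatures and serial serum samples would reveal a discrepancy that large.

The comparison also assumes that the groups differ mainly in the virus given. Each strain occupies one compartment, so a bacterial infection or ventilation fault confined to that room could exaggerate its lesions, and healthy controls elsewhere would not exclude this. However, it would have to raise most of that group by a full severity category within two weeks. Randomisation, adaptation and separate equipment make that unlikely, and substantial bacterial disease would usually appear as suppurative bronchopneumonia, distinguishable from the interstitial pattern of PRRSV. Neither concern is likely to overturn the ranking.

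Provided serum PCR confirms infection in the inoculated groups, the reasonable conclusion is that all three strains cause lung disease and that the strain producing marked lesions is the most pathogenic to the lung at this dose, route and time point. It is the sensible candidate for the vaccine trial, especially if viraemia, fever and weight gain agree, because it leaves the most room to measure protection. The other two are moderately pathogenic and were not distinguished by this experiment, which does not establish that they are equivalent. The ranking applies to this piglet respiratory model and does not predict reproductive disease or how well a particular vaccine will protect.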